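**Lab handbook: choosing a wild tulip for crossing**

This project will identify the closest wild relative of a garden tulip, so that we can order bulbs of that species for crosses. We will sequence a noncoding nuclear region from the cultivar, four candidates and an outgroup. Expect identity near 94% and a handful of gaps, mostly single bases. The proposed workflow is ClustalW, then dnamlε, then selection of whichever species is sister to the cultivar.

1. **Build the first tree with gaps as missing data.** Sister status depends on branching order. For small simulated trees at this identity, ClustalW's mistakes cost dnamlε its entire lead on that question, possibly by stacking unrelated bases in one column.
2. **Simulate a few hundred six-sequence families.** Match the region's length, divergence, gap lengths and likely tree shape, since real tulip DNA need not behave like a generic simulation.
3. **Delete all gaps and realign with our ClustalW settings.** Never skip this. True alignments flatter the indel model with a gain that automatic alignment can remove completely.
4. **Run both methods on the realignments and count how often each finds the correct sister.** Do not score branch lengths here. With short indels, dnamlε keeps an advantage once relative lengths are included, but that does not tell us which bulbs to buy.
5. **Require a lead greater than two standard errors of the paired difference.** Smaller leads arise easily by chance. If dnamlε clears that bar, follow its tree. Otherwise, order the species identified in step 1.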